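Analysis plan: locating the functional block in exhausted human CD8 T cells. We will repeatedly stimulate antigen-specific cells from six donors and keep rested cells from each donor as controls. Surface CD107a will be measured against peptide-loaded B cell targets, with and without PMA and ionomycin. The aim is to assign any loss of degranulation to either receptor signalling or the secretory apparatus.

Failed drug rescue will not by itself count as a secretory defect. In cultured mouse cytotoxic T cells, PMA/A23187 induces abundant CD69 but limited degranulation, and a full response to ICAM-bearing targets still requires antigen and LFA-1. Laboratories disagree on the strength of the drug response, so we will establish it for our donors.

1. We will stain targets for ICAM-1.
2. Both populations will receive medium, drugs, loaded targets, or drugs plus targets, each with LFA-1-blocking or isotype antibody. We will read CD107a and CD69.
3. Within each donor, we will compare rested cells given drugs alone with those given both stimuli.

If human cells share the mouse cells' need for contact, weak binding could mimic a secretory block even with CD69 preserved. Wherever targets add substantially, we will therefore count conjugates between differently labelled cells, as double-positive events divided by all T cell events.

Near-maximal release with drugs alone will direct unrescued defects to the granule pathway. Otherwise, reduced conjugates will direct us to adhesion, and normal conjugates to local signalling, integrin pulling, granule delivery and fusion.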